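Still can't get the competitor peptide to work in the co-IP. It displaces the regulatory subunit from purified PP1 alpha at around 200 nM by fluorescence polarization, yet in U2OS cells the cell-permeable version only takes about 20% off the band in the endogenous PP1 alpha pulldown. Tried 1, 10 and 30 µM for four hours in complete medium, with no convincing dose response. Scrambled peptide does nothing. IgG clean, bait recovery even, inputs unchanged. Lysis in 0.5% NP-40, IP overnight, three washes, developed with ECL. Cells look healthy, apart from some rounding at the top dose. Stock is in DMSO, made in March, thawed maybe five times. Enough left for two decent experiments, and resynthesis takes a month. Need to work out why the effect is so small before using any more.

Most likely the complex re-forms during the overnight IP, because lysis dilutes the peptide away. Poor delivery or proteolysis comes next, and a deteriorated stock last.

- Recheck the stock by polarization, which takes almost none, and confirm that the cell-permeable version itself competes. Aliquot the rest.
- Spike 10 µM into a small volume of untreated lysate, alongside scrambled, and IP for one hour. Failure here suggests the native complex resists competition, so hold off on cells.
- If that works, treat cells at 10 µM for one hour in minimal serum-free medium, then IP for 30 to 60 minutes and quantify by fluorescence. Leave peptide out of the lysis buffer, or you could measure displacement after lysis.

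If the effect stays small, try NanoBRET in live cells. I'd reorder now.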